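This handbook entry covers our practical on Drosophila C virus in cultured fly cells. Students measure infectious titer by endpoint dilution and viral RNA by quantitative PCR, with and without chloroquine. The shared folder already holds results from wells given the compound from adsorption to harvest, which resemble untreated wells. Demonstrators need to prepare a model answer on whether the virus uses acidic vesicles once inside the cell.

Complete these steps first, because an inhibitor that seems harmless throughout infection can inhibit strongly when introduced during rapid growth.

1. Chart one synchronized cycle, since treatment times must fit these cells.
2. Begin chloroquine in separate wells after adsorption, before the exponential rise, at its midpoint, at its end and on the plateau. This step matters most. Keep intervals short, because sensitivity can disappear within a sixth of a cycle.
3. Match control medium changes and harvest together, so that handling is comparable.
4. Compute log10(treated/control) for both readouts, where −1 means tenfold less. Sample at dosing too, to separate arrest from loss.
5. Measure vesicle pH under prolonged and fresh exposure, and repeat with bafilomycin, because chloroquine has effects unrelated to pH.
6. Assess entry by cold binding, brief warming with drug and washout, since slow entry can cause a temporary lag.

How often timing changes the answer is unknown. Accept "acidity is unnecessary" only when every addition is ineffective despite confirmed neutralization.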